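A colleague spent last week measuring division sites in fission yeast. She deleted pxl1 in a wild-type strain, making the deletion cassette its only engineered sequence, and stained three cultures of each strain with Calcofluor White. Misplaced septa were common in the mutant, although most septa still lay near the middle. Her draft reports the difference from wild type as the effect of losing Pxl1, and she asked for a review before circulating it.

The deletion cassette is the only engineered sequence, so both strains make native Bgs1. Had they carried GFP-Bgs1, which partly relieves sliding and septation defects in pxl1Δ and reportedly helps another ring mutant, her comparison would probably have understated Pxl1's contribution. Calcofluor staining requires no fusion protein, so that source of rescue is absent.

Her analysis should go ahead. For each culture, she should calculate the fraction of septa displaced from the center by over 10% of cell length, then report mutant minus wild type with a confidence interval across replicates.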